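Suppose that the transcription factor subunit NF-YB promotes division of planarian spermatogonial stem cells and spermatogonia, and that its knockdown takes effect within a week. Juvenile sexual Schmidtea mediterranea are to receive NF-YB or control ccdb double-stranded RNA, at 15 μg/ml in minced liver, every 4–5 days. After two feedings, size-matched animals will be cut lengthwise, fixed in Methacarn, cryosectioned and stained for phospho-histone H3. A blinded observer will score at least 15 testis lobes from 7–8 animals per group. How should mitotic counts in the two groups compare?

The main thing to consider is which cells the antibody will count. Phospho-histone H3 marks meiotic as well as mitotic chromosomes, so spermatocytes formed before the knockdown could keep dividing and dilute a spermatogonial defect. To hide it, they would have to supply most of the signal. That is a real possibility in mature testes, but juvenile lobes consist largely of stem cells and spermatogonia. Dividing somatic neoblasts lie outside the lobes and can be excluded using the nuclear counterstain.

Timing also matters. Two feedings are only four or five days apart, so fixing immediately after the second could precede the full effect. With the usual wait of several days after feeding, the animals will be at least a week into treatment, which meets your assumption. That wait also lets the feeding-induced burst of division subside in both groups. Sampling this early is helpful because lobes should still be present to score.

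Finally, the stain measures how many cells are in M phase, so a block within mitosis could raise counts even while cell production falls. That would require NF-YB loss mainly to trap cells after chromosome condensation. For a transcription factor subunit that supports cell cycle gene expression, reduced entry into mitosis is considerably more likely.

You should therefore see fewer phospho-histone H3-positive cells per testis lobe in NF-YB animals than in ccdb controls, with more lobes containing none. Methacarn fixation and cryosectioning are suitable for this comparison. Because spermatogonia divide together in cysts, expect patchy clusters in controls and fewer such clusters after knockdown, although the size of the reduction cannot be predicted from these facts. Fix at least a week after the first feeding, and record positive cells as a fraction of lobe nuclei too, so that you can distinguish less division from simply having smaller lobes.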